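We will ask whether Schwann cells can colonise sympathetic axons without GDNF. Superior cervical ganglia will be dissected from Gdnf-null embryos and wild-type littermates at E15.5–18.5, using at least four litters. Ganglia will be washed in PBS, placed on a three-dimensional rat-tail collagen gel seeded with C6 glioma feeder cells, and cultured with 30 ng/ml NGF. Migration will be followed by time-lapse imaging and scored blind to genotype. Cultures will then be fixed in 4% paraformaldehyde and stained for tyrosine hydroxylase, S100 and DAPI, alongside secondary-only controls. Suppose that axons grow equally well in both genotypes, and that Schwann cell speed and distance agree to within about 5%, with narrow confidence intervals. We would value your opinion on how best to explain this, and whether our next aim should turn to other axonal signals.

If I imagine that this clean result later proves misleading, my first question is whether the mutant cultures ever lacked GDNF. Genotyping tells me what the ganglion can make, and the staining tells me which cells are present, but neither shows what is in the gel. So I work back through what was added.

Could the rat-tail collagen carry GDNF? It comes from tissue, but tendon is a poor source, and acid extraction and dilution should leave traces at most. Those traces would have to sustain full migration throughout the culture, which I find unlikely.

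The feeders are a much bigger concern. C6 glioma cells are a well-established source of secreted GDNF, and rat GDNF acts on mouse cells. They sit in the same gel as the explants and replenish it continuously, so washing the ganglia achieves nothing here. Their output would need to reach roughly the picomolar range at which GDNF acts, which is quite plausible close to secreting cells. Both genotypes would then receive GDNF, and I would expect matching migration whether or not Schwann cells need it. Narrow confidence intervals cannot separate those possibilities.

I would therefore conclude only that the ganglion's own GDNF is dispensable when C6 cells are present. GDNF may really be unnecessary, but this experiment cannot show that, and I would not yet redirect the next aim. I would repeat the comparison without feeders, in defined medium with NGF, which should support these axons, and include a GDNF add-back arm. If feeders prove necessary, I would use Gdnf-knockout C6 cells or a validated neutralising antibody, and assay the cultures for GDNF. If migration still matches once external GDNF is removed, turning to other axonal signals, such as neuregulin-1 acting through ErbB receptors, would be well justified.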